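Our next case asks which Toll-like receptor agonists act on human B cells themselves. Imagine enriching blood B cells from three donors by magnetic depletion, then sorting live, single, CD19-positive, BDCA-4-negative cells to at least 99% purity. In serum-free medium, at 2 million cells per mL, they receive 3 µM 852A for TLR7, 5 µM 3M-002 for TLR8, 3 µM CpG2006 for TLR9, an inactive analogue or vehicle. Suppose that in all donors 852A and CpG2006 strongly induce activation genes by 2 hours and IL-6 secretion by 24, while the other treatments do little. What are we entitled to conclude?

Consider what a sorted B cell encounters. It goes through depletion and sorting, settles into serum-free medium, and then meets an agonist that can reach its endosomes within minutes. Human B cells express TLR7 and TLR9, so NF-κB signalling, transcription by 2 hours and IL-6 accumulation by 24 form a natural sequence. Handling might itself activate some genes, but the vehicle and inactive analogue cells make the same journey and stay quiet.

The cell could also be hearing from a neighbour. Plasmacytoid dendritic cells respond to both active agonists, and their interferon can sensitise B cells, particularly to TLR7 stimulation. However, you have depleted non-B cells, selected CD19-positive singlets and explicitly excluded BDCA-4-positive cells, so they should be only a small fraction of the remaining 1% or less. To explain the result, those few cells would have to sense the agonist, secrete enough mediator and drive strong B cell transcription within 2 hours in every donor. Interferon alone is also a poor explanation for strong IL-6 secretion, and CpG2006 is a weak interferon inducer. Trace contaminants might adjust the later magnitude, but are unlikely to create the response.

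You can reasonably conclude that the TLR7 agonist 852A and the TLR9 agonist CpG2006 act directly on human blood B cells. The TLR8 agonist 3M-002 does little at this dose, consistent with their having little functional TLR8. The conclusion applies to the population as a whole, without showing that naive and memory cells respond equally.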